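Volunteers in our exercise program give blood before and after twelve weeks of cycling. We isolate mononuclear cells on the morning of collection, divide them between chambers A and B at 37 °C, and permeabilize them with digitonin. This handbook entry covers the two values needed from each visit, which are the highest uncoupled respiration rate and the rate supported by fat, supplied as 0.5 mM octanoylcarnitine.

1. Keep octanoylcarnitine out of A. Although extra fuel seems harmless, this one can suppress uncoupled respiration. The evidence is slight, so check it against vehicle on spare cells.

2. Give A pyruvate, malate, glutamate, succinate and ADP, then titrate uncoupler. Subtract the antimycin-resistant rate from the peak plateau to remove residual consumption.

3. Give B ADP and 0.1 mM malate, without uncoupler, to establish a baseline.

4. Add octanoylcarnitine and then cytochrome c to B. Report the gain over baseline, because malate supports some respiration itself.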